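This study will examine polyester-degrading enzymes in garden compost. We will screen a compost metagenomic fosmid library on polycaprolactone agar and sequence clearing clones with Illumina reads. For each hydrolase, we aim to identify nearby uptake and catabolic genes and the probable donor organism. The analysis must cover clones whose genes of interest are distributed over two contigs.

We will resolve every fosmid with two unjoinable contigs by long-read sequencing, retaining the vector in the assembly, before linking genes across them. In cow rumen libraries made with pEPIFOS-5, one circle can contain two inserts separated by two entire backbones. Whether compost libraries do this is unknown, so we will check. A combined length just above 30 kb will not exempt a clone, because double constructs can give that total too.

1. We will purify the fosmid from a restreaked colony, collect nanopore reads and assemble the complete circle.
2. We will search for reads extending from one insert across a full backbone into the other.
3. We will confirm the structure using an enzyme that cuts the inserts but not the vector, since vector cuts can leave a double circle indistinguishable from two fosmids.
4. We will annotate and classify vector-separated inserts independently, then subclone them to identify which clears the agar.

Linkage will be recorded as unknown until the structure is settled. Contigs joined by reads or a sequenced PCR product, with no intervening vector, will be analysed as one insert.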